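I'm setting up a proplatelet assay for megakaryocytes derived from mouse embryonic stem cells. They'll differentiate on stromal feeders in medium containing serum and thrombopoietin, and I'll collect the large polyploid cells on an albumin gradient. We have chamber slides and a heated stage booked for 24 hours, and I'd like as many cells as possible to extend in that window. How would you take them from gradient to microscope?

That transfer falls between a period of repeated DNA replication and an event that seems to favour a rest from it. At such a boundary, bringing the old growth signals along can prolong the first activity at the expense of the second.

In your cultures, serum is a likely source of those signals. Primary mouse megakaryocytes seldom extend proplatelets outside G1, so if yours behave similarly, keeping serum could leave many round for your whole booking. You might then start repairing a differentiation protocol that was sound.

With marrow and fetal liver cells, a switch to serum-free medium straight after enrichment can get more of them extending within 24 hours, probably by parking them in G1. It even works without hirudin, which marrow cells otherwise tend to need. The record across labs is uneven, and I can only suspect that it applies to cells made from stem cell lines.

Run a pilot, then. Keep serum throughout differentiation, wash the enriched cells gently without it, and immediately put half into warm, serum-free base medium and half into complete medium. Match the thrombopoietin, image hourly, and repeat with at least three independent differentiations. Stain for tubulin to confirm that the beaded extensions are proplatelets. Go serum-free for the assay if those chambers stay viable and contain more proplatelet-bearing cells in absolute terms.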